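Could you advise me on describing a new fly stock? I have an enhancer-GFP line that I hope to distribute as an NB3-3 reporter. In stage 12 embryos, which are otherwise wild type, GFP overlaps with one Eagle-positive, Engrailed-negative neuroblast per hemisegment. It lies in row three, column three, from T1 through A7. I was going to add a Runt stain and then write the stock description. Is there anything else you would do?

A description written now could advertise two different neuroblasts as one. Row three, column three holds NB3-3 in the abdomen, but in the thorax it holds an extra cell, proposed to be NB3-4. Thoracic hemisegments thus have five Eagle-positive neuroblasts against the abdomen's four, if you include the NB6-4 glioblast. Runt will not separate the candidates.

Spend your next stain on GFP, Eagle, Engrailed and Msh. Name the cells with the GFP channel hidden. Exclude the Engrailed-positive NB6-4 and NB7-3, then find the remaining Eagle-positive neuroblast that lacks Msh. That is NB3-3. The Msh-positive cell anterolateral to it is NB2-4, and the Msh-positive cell directly medial to it, in the thorax only, is NB3-4.

Now reveal GFP and score thorax and abdomen separately. If thoracic GFP falls in the medial cell, your line reports NB3-4 there. Confirm in sibling embryos with Ems for NB3-3 or Eyeless for NB3-4. Put the markers in the stock description, because the evidence for this assignment is still narrow and maps use the name NB3-4 differently.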